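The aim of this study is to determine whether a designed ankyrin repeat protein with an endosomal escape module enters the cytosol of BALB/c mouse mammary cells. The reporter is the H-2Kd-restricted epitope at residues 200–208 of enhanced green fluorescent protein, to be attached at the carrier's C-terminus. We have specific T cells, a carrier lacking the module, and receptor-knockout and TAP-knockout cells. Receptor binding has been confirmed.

The usual design stops the fusion at the epitope's last residue and counts T cell activation as delivery, but such a fusion can load MHC-I directly from the medium. That background can account for most of the response. We will remove it by making presentation depend on a C-terminal proteasomal cut.

**Constructs.** All inserts will begin at residue 185, providing 15 native upstream residues, because direct attachment to a glycine-serine linker can prevent presentation. Candidates will end at 215, 218, 221, or 224, giving native tails of 7, 10, 13, or 16 residues. We favor the longest two. Tails of one to six residues are excluded because, although they block external loading, they appear to be processed poorly. A fusion ending at 208 will serve only as a surface-loading comparator.

**Selection.** Cells will receive each fusion at 0.2–1 µM for 3 hours at 4 °C or, in parallel, 18 hours at 37 °C, and will be washed before T cells are added. Any candidate that scores above background after cold exposure will be rejected. The remaining candidate with the largest warm response will advance.

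**Route criteria.** We will attribute its signal to cytosolic delivery if all three conditions hold:

1. Responses remain at background with the same insert on the module-free carrier, and with the active fusion on receptor-knockout cells retaining H-2Kd.
2. TAP knockout substantially lowers presentation.
3. Separate inhibition of the proteasome, ERAP1 (ERAAP in mice), and ER-to-Golgi transport nearly abolishes activation while preserving responses to pulsed minimal peptide.

Interferon-gamma will be the endpoint, since inhibitor toxicity confounds killing. Incomplete inhibition will be reported as suggesting mixed routes.

**Limits.** The flank lengths derive from one HLA-A*02:01 epitope on one antibody platform, with the upstream length unoptimized and the mechanisms inferred. Our selection step will test whether they suit this mouse system.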